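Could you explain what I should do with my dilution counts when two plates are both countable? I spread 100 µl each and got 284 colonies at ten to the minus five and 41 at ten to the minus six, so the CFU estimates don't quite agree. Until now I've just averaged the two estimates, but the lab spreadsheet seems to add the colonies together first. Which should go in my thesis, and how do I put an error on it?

Use the spreadsheet's pooled estimate, provided it divides total colonies by the total volume of original sample plated. Yours is 325 colonies divided by 1.1 × 10⁻⁶ ml, or 2.95 × 10⁸ CFU/ml. Averaging gives 3.47 × 10⁸ because it gives the noisier 41-colony plate equal weight.

The Poisson counting error is the square root of the total count, here 18 colonies or 5.5%. That gives 3.0 × 10⁸ CFU/ml with a 95% confidence interval of about 2.6 to 3.3 × 10⁸, excluding pipetting error.

Your plates differ slightly more than counting alone would usually explain, which is unremarkable once pipetting is included, so keep both. If the more dilute plate consistently gives higher estimates, check for merged colonies on crowded plates and change tips at every dilution.

For thesis error bars, calculate one pooled value per independent culture, take log₁₀, and report the mean and standard deviation of at least three cultures. State your countable range in the methods, and recalculate your earlier results the same way.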